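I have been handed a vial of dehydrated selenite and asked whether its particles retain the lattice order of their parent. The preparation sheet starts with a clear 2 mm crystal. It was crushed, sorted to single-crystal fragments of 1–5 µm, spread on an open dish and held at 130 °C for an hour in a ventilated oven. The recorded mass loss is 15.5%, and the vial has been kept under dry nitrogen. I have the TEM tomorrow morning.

The usual approach is to take diffraction patterns from the product as supplied, and its weakness is that the answer can depend on how big the gypsum was when heated. Millimetre pieces apparently hold water internally and recrystallise at random, however orderly their faces look. Grinding afterwards cannot undo that.

Here, though, the crushing came before the oven. These fragments were only a few micrometres across and lay in an open dish, so their water could escape. I can use the vial as it is and interpret the patterns normally.

1. I will start with conversion. Dividing 15.5 by 15.7 gives about 0.99, consistent with nearly complete bassanite formation. The loss is well short of the 20.9% expected for soluble anhydrite.

2. I will leave the powder under nitrogen until needed, then suspend a little in absolute ethanol and place it on carbon-coated grids.

3. I will find isolated porous grains with thin edges and record diffraction before spending any dose on images, keeping well under about 3,000 electrons/Å². Each pattern covers only a small region, so I need several positions on several grains.

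4. I will watch for changes under the beam. If weak h0l spots with odd l vanish, I am making insoluble anhydrite. If rings appear, I will check them against CaO before assigning them to bassanite.

5. I will index the undamaged patterns. One bassanite orientation across a grain supports inheritance, while bassanite rings present from the outset would indicate a polycrystalline region.

6. I will name the cell setting in my report. Gypsum's chain direction is [100] in C2/c, or [101] in I2/a or I2/c, and it should become the product's c-axis.

Nobody indexed these particular fragments before heating, so I will describe that exact relationship as expected and limit my conclusion to whether the grains stayed ordered under these conditions.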